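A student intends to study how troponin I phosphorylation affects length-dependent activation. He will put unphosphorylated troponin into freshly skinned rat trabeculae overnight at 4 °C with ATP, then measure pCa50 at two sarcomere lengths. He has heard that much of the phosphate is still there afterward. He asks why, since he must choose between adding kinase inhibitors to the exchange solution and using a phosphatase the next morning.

**Why does about half remain?**

Unreplaced native troponin explains part of the roughly 0.9 mol Pi/mol. Retained kinases may phosphorylate incoming protein during exchange or later handling, but that hasn't been demonstrated directly.

**Which option should he choose?**

He should choose lambda phosphatase after exchange. It largely dephosphorylates troponin I whatever the phosphate's origin, whereas inhibitors only prevent additions.

**How should he proceed?**

He should run Phos-tag blots after exchange and after a rehearsal of the protocol. If phosphate persists, he should apply 3,000 units/mL in EGTA-free rigor buffer with 1 mM MnCl₂ for an hour at room temperature, wash, and promptly measure both lengths.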